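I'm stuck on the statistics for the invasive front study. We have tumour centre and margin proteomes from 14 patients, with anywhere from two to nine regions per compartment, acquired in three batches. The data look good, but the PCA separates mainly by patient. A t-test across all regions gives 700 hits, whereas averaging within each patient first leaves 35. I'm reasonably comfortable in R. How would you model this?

I'd fit a mixed model to the region-level data, allowing the margin effect to vary between patients. Expect a result nearer 35 than 700, because the t-test treats correlated regions as independent when you really have 14 replicates. Separation by patient is normal for tumours.

Use normalised log2 intensities and keep proteins measured in both compartments in, say, at least ten patients. With lmerTest, fit each protein as y ~ compartment + batch + (1 | patient) + (1 | patient:compartment). The last term matters, since without it the regions still act as independent evidence for the compartment effect. Use Satterthwaite or Kenward-Roger degrees of freedom, then Benjamini-Hochberg correction at 5%. Some singular fits are expected. The dream function in variancePartition fits the same model and supports variance moderation.

First, tabulate batch against patient and compartment. If each patient sits within one batch, the paired comparison already cancels batch shifts. If centre and margin were run in separate batches, the effects may be inseparable. Use removeBatchEffect for plots only, where removing the patient effect should also help reveal compartment structure in the PCA.

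The simpler alternative is to average within each patient and compartment, then run limma with ~ patient + compartment and eBayes(trend = TRUE, robust = TRUE). It is entirely defensible as the main analysis, especially if patients aren't split across batches, although it ignores the unequal region counts. Check whether your 35 came from a paired test, because if not, pairing could gain you a lot.

Avoid imputing for the main test, and report proteins found in only one compartment separately. For the top hits, plot all 14 within-patient differences to see whether a few patients drive them. If the list stays short, run camera or fgsea across all proteins to look for coordinated shifts. Check stromal and immune markers too, since margins often differ in cell composition as well as tumour cell state.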